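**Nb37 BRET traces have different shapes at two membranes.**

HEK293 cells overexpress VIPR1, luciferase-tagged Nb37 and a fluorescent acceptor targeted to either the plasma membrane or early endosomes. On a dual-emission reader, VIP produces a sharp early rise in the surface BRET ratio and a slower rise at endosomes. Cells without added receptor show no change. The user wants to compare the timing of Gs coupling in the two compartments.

**The likely cause is a Gq/11 contribution at the surface.** Nb37 recruitment responds to Gq/11 activation as well as Gs, and changing the optical readout does not change what recruits it. With VIPR1, expect a rapid, transient addition at the plasma membrane and little at endosomes. Uncorrected traces can thus make surface Gs look larger and earlier than it is. Receptor-free cells lack both responses and cannot distinguish them.

**The remedy is to record under continuous Gq/11 inhibition.**

1. Collect washed, lifted cells around 24 hours post-transfection with a 3-minute spin at 500 × g.
2. Resuspend in pH 7.4 saline made with 20 mM HEPES, 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂ and 1.8 mM CaCl₂. Include 5 µM coelenterazine-h, or the substrate your donor requires.
3. For each acceptor, prepare one aliquot with **1 µM YM-254890** and another with equivalent DMSO (0.1%).
4. Warm 100 µL per well in white plates for **30 minutes** at 37°C. Maintain the inhibitor through all readings.
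5. Acquire both channels at 30-second intervals for 5 minutes, inject 1 µM VIP or vehicle, and follow for 30 minutes.
6. Divide each acceptor-to-donor ratio, R, by its baseline mean, R₀. For each aliquot, compute ΔR = mean(R/R₀, VIP) − mean(R/R₀, vehicle).
7. Take Gs timing from ΔR with inhibitor. Use ΔR(DMSO) − ΔR(inhibitor) as the Gq/11 estimate, and examine complete kinetics before calculating areas.

**Confirm the fix independently.** YM-254890 should prevent p63RhoGEF sensor recruitment, flatten residual Nb37 responses in a Gαs/Gαolf double knockout, and leave a Gαq/Gα11 double knockout unaffected. A compartment whose paired traces agree needs no inhibitor afterward.

**Interpret the result within its limits.** The supporting evidence comes from split-luciferase assays with abundant receptor and agonist, so run these controls in your BRET format. Drug sensitivity does not identify what Nb37 physically binds, and pathway crosstalk can bias the Gq/11 estimate.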